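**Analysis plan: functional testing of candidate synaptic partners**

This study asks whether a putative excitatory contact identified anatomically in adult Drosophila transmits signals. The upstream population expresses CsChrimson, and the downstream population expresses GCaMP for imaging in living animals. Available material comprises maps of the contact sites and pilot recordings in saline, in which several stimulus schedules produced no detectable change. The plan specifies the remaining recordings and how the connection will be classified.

**Conditions.** Saline recordings alone will not justify a negative classification, because inhibition can conceal a working input entirely. Silent preparations will receive 150 µM picrotoxin with 50 µM CGP54626 for 15 minutes, followed by identical stimulation in the drugs. The mixture will also be tested with 300 µM picrotoxin, as evidence on dosing is limited.

**Controls.** Blocking inhibition produces spontaneous activity. The primary comparison will therefore be against retinal-free flies under the same drugs, and only stimulus-locked responses will qualify.

**Measurement.** Dendrites at the contact will be the primary region, with axons analyzed separately. We will compute ΔF/F = (F − F0)/F0, with F0 averaged from 10 s to 0.2 s before onset. The integral will run from onset until 1 s after offset, relative to the final prestimulus second.

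**Statistics.** Per-fly means, from 10-20 flies per group, will enter Holm-corrected Mann-Whitney tests. Sexes and mating states will remain separate.

**Classification.** Responses confined to drug-treated experimental flies will support a suppressed functional pathway, without establishing that it is monosynaptic. Persistent silence will be labeled unresolved. Drug-free results will always be reported.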